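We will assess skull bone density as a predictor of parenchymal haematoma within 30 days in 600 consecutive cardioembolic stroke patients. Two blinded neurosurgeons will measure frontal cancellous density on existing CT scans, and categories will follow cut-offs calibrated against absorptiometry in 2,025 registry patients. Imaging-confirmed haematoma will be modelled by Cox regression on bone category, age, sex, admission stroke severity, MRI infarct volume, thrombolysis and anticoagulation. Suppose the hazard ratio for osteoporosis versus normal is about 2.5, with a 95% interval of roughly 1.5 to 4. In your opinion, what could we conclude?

I start with what the bone has experienced by the time it is scanned. Frontal cancellous bone remodels over months to years. A few hours of stroke, transfer and thrombolysis will not appreciably change its mineral content, and even weeks in bed affect mainly weight-bearing bone. The CT therefore records the patient's state before the stroke, and a haematoma cannot plausibly have produced the low reading. Imperfect agreement with absorptiometry will misclassify some people, but with blinded readers and separately calibrated cut-offs, that is more likely to weaken an association than create one.

Next I follow the patient. Someone with osteoporosis is typically older and frailer, may have a larger infarct, and may be treated differently. Those are the obvious alternative routes to bleeding, and the model covers age, sex, severity, volume and both treatments. An unmeasured factor would need roughly fourfold associations with both osteoporosis and haematoma to explain the whole estimate, or about 2.4-fold to explain the lower limit. Small-vessel disease or kidney disease could contribute, but I doubt they would erase it, and bone density could still predict bleeding by acting as their marker.

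Finally, the patient has to survive and be rescanned for a haematoma to count. Unequal imaging could distort the result, but parenchymal haematomas mostly occur early, during inpatient observation, and are conspicuous on scans. I see no reason for a detection difference approaching 2.5-fold, and early unscanned deaths among frail patients would tend to hide events.

I would conclude that skull density in the osteoporotic range is independently associated with parenchymal haematoma within 30 days of cardioembolic stroke, at about 2.5 times the hazard, plausibly 1.5 to 4 times. That supports it as a prognostic marker worth validating elsewhere. It does not establish that bone loss causes bleeding or that treatment should change.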